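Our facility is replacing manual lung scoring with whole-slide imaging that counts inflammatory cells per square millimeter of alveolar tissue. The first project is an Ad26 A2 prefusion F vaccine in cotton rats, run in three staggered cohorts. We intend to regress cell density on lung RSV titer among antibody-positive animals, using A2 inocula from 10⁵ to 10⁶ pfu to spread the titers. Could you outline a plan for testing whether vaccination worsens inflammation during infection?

Your regression would have almost every titer at the detection limit. Animals that seroconvert to this vaccine are nearly always protected from A2 across that whole range. Heavier inocula also tend to inflame alveoli regardless of vaccination, and the scanner will count those cells. To obtain infected responders, mismatch the strain and weaken the vaccination together.

First, give every cohort the same challenge, 10⁵ pfu of RSV B Wash 18537, seven weeks after immunization. Harvest on day five.

Second, make cohort one a pilot, with two- to threefold vaccine steps bracketing 2×10⁵ to 6×10⁵ particles. Choose the dose that leaves about a quarter seronegative, probably near the lower end. By 10⁶ particles, cross-protection removes nearly all breakthrough. This range comes from a single vaccine and B strain in adults, so let your pilot overrule it.

Third, size the remaining cohorts as infected responders wanted divided by pilot yield. Eighteen at a yield of 0.4 would require 45, plus a reserve. Keep some animals on a protective dose, because plaque-negative lungs can still be diseased.

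Fourth, put mock vaccination, prior infection and formalin-inactivated vaccine in each cohort. Verify that the imaging detects significantly more alveolitis with the inactivated vaccine than with either negative control, and check it against manual scores.

Fifth, define responders by prechallenge binding or neutralizing antibody. Before any regression, compare infected responders, protected responders and infected nonresponders with all three controls. Infected responders may sit slightly above the negative controls yet far below the positive one, which a pooled mean would obscure.

Finally, if A2 must stay, measure lung NS1 RNA by RT-qPCR relative to beta-actin. Call samples positive above the geometric mean of mock-challenged animals plus ten standard deviations, confirm agreement with nasal titers, and list them apart from culture-positive lungs. None of these readouts can rule out harm in infants.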